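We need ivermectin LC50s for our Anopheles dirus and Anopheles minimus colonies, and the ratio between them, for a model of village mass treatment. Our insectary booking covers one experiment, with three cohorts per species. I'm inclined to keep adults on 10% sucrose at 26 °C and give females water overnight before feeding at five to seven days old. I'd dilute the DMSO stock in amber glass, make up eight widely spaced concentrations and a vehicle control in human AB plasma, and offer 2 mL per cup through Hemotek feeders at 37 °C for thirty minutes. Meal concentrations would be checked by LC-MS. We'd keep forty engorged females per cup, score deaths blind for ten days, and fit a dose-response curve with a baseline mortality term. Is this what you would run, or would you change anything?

Most of the likely trouble is already covered. Ivermectin can be lost to surfaces and light, but amber glass, plasma proteins and LC-MS deal with that. Two millilitres far exceeds what a cup of females can drink, and eight widely spaced concentrations should bracket both species, at some cost in precision. Poor feeding on plasma is possible, though anophelines usually accept it and you keep only engorged females.

My concern is what the meal lacks. Without red cells, it has only about a third of the protein of blood and almost no haem. A female biting a treated villager absorbs ivermectin while digesting a dense meal over two days or so. A plasma meal is likely to be processed faster, with different drug uptake and different demands from digestion and egg development. Anophelines also expel fluid while feeding to concentrate red cells, to an extent that varies between species, so the same concentration in plasma and in blood need not deliver the same retained dose.

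You could therefore get tidy curves whose LC50s do not apply to people's blood. I cannot confidently predict the size or direction of the shift, but there is no good reason to expect it to cancel in the ratio between the large An. dirus and the small An. minimus. Your baseline term would absorb deaths from poor nutrition alone, but not a change in drug sensitivity, and LC-MS would only confirm what was offered. All three cohorts would share the bias.

I would run your design with red cells restored. Mix the spiked AB plasma with fresh, washed human red cells to about 40% haematocrit, keeping DMSO equal throughout and feeding both species from the same preparation in each cohort. Do the LC-MS on plasma separated from the equilibrated meals as well as on the whole mixture, so that your LC50s match whichever concentration the village model uses.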